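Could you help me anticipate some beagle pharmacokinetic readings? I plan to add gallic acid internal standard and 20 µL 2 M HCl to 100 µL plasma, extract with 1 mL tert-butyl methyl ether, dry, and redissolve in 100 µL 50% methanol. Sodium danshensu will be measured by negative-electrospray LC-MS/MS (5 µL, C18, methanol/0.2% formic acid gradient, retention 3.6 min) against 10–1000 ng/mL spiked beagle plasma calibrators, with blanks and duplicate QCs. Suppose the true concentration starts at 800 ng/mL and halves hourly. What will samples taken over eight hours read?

The detector responds to ions of the selected precursor and fragment masses at danshensu's retention time. Concentration comes from their peak area relative to gallic acid, compared with the calibrators. Acidification keeps both acids largely neutral for ether extraction, and incomplete but consistent recovery cancels in calibration.

Coextracted plasma components could suppress or enhance ionization, and gallic acid would correct this imperfectly because it elutes at a different time. However, the calibrators are also beagle plasma and undergo the same extraction, so any shared effect is already in the curve. Only a difference between study and calibrator plasma would bias the result. The ether leaves behind most salts and protein and much of the phospholipid, making the likely difference modest, whereas obscuring even one halving would require a twofold change.

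An interfering compound could instead add signal and flatten the tail, but it would need to match both retention time and mass transition. Without drug, plasma should give an internal standard peak and no appreciable danshensu peak. The blanks test this, and nothing here suggests a background approaching the lowest calibrator.

The samples should therefore track the true concentrations, reading about 800 ng/mL initially, then 400, 200, 100, 50, 25 and 12.5 ng/mL at hours one through six, within roughly 15% (up to 20% near the lower limit). The curve crosses 10 ng/mL at about 6.3 hours. The seven- and eight-hour samples, truly 6.25 and 3.1 ng/mL, may show small peaks but should be reported as below the quantification limit.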